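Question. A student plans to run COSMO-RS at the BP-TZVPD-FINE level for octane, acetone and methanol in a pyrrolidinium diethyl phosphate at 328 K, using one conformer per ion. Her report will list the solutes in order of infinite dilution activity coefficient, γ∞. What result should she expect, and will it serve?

Model answer. She is relying on the most elaborate version of an approximate model. Refining one stage can shift a bias without shrinking it, probably because another stage limits accuracy.

In these liquids, FINE does well for alcohols, ketones and ethers but can put alkanes tenfold high. Cheap BP-SVP-AM1 tends to come closest for hydrocarbons, though low, with BP-TZVP lower still. Reports are mixed, so anyone needing magnitudes should check all three against measurements for each solute family.

For that bias to mislead, however, the magnitudes must be used, and she reports only an order. Diverse solutes rank well at every level, and inflating octane merely leaves it on top. She should run FINE as planned and expect octane highest, acetone next, and methanol, which hydrogen bonds strongly to the anion, lowest.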